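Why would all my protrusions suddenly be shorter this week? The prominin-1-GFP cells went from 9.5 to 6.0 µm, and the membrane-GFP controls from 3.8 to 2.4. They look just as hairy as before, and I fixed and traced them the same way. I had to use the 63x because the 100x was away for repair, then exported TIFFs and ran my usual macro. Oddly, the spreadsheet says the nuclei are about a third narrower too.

Your macro is almost certainly applying the 100x pixel size to the 63x images. Both sets of protrusions have dropped to 63% of their usual length (6.0/9.5 and 2.4/3.8), exactly the ratio of the two magnifications, and the nuclei have shrunk by about the same amount. Multiplying by 100/63, or 1.587, brings you back to 9.5 and 3.8 µm.

To confirm it, open one of this week's original microscope files in Fiji through Bio-Formats and read the pixel size under Image > Properties. Compare that with the exported TIFF after the macro has run. With the same camera and binning, or the same confocal zoom and frame size, the true value should be about 1.59 times the old one. Look for a hard-coded Set Scale line or conversion factor in the macro, and check whether Global is ticked in Set Scale. TIFF export can also drop the calibration. If the original file shows the old pixel size too, the microscope software may still have the 100x assigned to that position, so image a stage micrometer with the 63x and use that value.

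You shouldn't need to repeat the experiment or the tracing. Rerun the measurements on your saved traces with the correct scale, or correct a copy of the spreadsheet: multiply lengths by 1.587 and areas by 2.52, and divide counts per µm by 1.587. Your 2.5-fold difference between prominin-1 and control is unaffected. Any size cutoffs or smoothing in the macro will have acted at a different physical scale, though, so rerunning is safer if it uses them.

Before pooling with earlier weeks, check that the corrected nuclear widths match, and note the objective in your records, since coarser sampling or a lower numerical aperture can lose the faintest tips. For future runs, have the macro read the calibration from each original file and print the pixel size beside every result.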